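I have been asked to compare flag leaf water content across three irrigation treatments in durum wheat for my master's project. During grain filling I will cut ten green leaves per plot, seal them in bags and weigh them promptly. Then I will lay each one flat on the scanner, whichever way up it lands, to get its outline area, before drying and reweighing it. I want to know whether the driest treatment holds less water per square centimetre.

The two faces of a durum flag leaf reflect infrared light differently, and the lower one reads wetter on indices that use 1600 nm. If I were taking leaf-clip spectra, I would have to keep such an index to one recorded face, or an uneven mixture of faces could look like an irrigation effect.

Does any of that reach my numbers? My water measurement comes from a balance, which weighs the whole leaf however it lies. The scanner only supplies an outline, and a flat leaf encloses the same area from either side. No reflectance value enters the calculation, so recording which face was up would add nothing.

My effort belongs in keeping the bags sealed and cool, flattening any rolled blades, and drying to constant mass. For each leaf I will calculate (fresh mass − dry mass)/area in grams per square centimetre, then average within plots and compare treatments with plots as the replicates.

I will go ahead as planned and let the leaves land either way up.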